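Knocking down Sec22b is intended to test whether dendritic cells need deliveries from the endoplasmic reticulum to present antigen. It can also deplete endosomes that assist presentation, possibly by misrouting, so the deliveries may be overrated.

Removing all aromatic residues from TDP43's disordered segments is intended to test whether splicing needs droplets, but two of those residues aid splicing independently. Both interventions reach beyond their targets.

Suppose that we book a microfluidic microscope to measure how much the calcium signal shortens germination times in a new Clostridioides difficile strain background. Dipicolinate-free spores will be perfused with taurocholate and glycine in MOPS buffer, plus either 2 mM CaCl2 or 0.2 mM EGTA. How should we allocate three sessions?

Every session would share a reference that lacks calcium for any purpose. When several functions fail together, the whole delay is attributed to the one being studied. EGTA, like the knockdown, could thus exaggerate the signal's effect. In plate assays, germination appears to need low-micromolar calcium, probably as a cofactor. The same should be suspected here, although the doses may differ.

Give the first session to an EGTA titration from zero to 50 µM. In the second, compare no addition, the lowest blocking dose, equimolar CaCl2, and both together, looking for rescue without stimulation by calcium alone. In the third, measure the signal's effect by comparing 2 mM CaCl2 with untreated buffer containing no added calcium.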